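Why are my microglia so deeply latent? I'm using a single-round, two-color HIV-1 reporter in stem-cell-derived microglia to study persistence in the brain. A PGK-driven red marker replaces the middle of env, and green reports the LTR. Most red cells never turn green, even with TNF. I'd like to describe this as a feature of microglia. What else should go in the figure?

First rule out the vector. Your PGK cassette sits between the tat/rev coding exons, which can leave too little Tat and Rev for expression, even after stimulation. Rebuild with it after both second exons, giving up Nef and keeping env inactivated.

Run several doses of each version and plot the percentage of red cells that are green against total red percentage. Read the curves at equal infection, since more inoculum means less apparent latency.

Other groups' findings vary, and microglia may behave differently, so include tat/rev RT-qPCR for both versions and their parent.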